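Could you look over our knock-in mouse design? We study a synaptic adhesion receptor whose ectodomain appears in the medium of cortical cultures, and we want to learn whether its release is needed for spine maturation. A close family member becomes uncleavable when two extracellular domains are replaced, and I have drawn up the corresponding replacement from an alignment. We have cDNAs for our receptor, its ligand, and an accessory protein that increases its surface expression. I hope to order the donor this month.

Hold the order until you know where your own receptor is cut. An alignment cannot show that the replacement will stop cleavage or spare the accessory protein's binding. If it does neither, your mice could have abnormal spines from a shortage of surface receptor, and you would wrongly blame shedding.

Fly Robo3 illustrates the risk. The Frazzled domains that make Robo1 uncleavable do not protect Robo3, and they cost it detectable binding to its surface-promoting partner, RPTP69d. That evidence is limited to one chimera in cultured cells, so treat the following as a proposed way to settle your own case.

1. Put different tags on the receptor's two ends, and blot both lysate and medium. Locate the cut by comparing deglycosylated fragments with truncation standards, or find the new terminus by mass spectrometry.
2. Use inhibitors and knockdown to see whether the family member's protease is responsible.
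3. Make several short deletions or length-preserving substitutions at the site. Leave the folded domains intact where possible, and remember that residues near the membrane may also contact partners.
4. At expression comparable to wild type, use the cytoplasmic tag to calculate fragment / (fragment + full-length protein). Require a clear drop, along with less ectodomain in the medium.
5. Confirm that each candidate co-immunoprecipitates both the ligand and the accessory protein.
6. Biotinylate the cell surface, and divide biotinylated receptor by input, with and without the accessory protein. The ratio should rise as it does for wild type. Simply seeing receptor on the surface would miss a loss of this regulation.
7. Make mice only from a candidate that passes everything, and measure cleavage again in brain tissue.

If every resistant candidate also loses partner binding, none can give you a phenotype attributable to shedding alone.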